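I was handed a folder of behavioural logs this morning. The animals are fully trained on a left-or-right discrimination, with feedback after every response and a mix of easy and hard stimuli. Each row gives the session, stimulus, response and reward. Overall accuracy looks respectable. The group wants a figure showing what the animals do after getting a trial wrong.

Where will the errors come from? Experts make few, so any spell of ignoring the stimulus and sticking to one side will be heavily overrepresented. One overall fit could tell me they repeat mistakes when, while working, they actually switch.

So I need engagement labels first. I'll fit a hidden Markov model per animal, with logistic stimulus and bias weights in each state, trying one to four states with several initialisations and scoring held-out sessions. Engaged will mean a steep curve, few easy misses and a posterior above 0.8, a cutoff I'll vary.

Next I'll build seven lags of signed choice from the intact sessions, separately for wins and errors, and regress choice on them plus stimulus and session bias. The engaged fit is my headline, with disengaged and pooled fits alongside. Its errors may be scarce, so I'll show counts and intervals.

Before and after splitting, I'll check for positive error weights that refuse to decay and for repetition growing over consecutive errors.

Could discarding repetitive runs manufacture switching? Yes, so I'll rerun everything on simulated state-switching animals without history effects.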